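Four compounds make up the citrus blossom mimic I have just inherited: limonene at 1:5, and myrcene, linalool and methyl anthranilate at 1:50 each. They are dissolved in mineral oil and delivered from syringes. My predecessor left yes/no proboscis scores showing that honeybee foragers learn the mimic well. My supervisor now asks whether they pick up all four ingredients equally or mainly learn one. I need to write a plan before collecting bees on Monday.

The answer I could most easily get by mistake is "equally". At 1:5 or 1:50, a barely remembered ingredient may be stimulating enough to bring out the proboscis, and my score sheet would record it exactly like a well-remembered one. The essential addition is therefore a test of all four at 1:500, a tenth of the lowest training strength.

1. I will fill syringes for each ingredient at 1:500, 1:50 and 1:5.
2. Using fresh bees, I will check learning and discrimination at 1:500. That rules out a detection problem, though learning an odour alone won't reliably predict its rank in the mimic.
3. I will try the series on a small batch. The tenfold rule has thin support, from hexane on paper, and oil behaves differently. Uniformly blend-like responses send me to 1:5000, while a general collapse sends me to about 1:150.
4. I will condition no fewer than 30 bees per recipe, using three sucrose pairings spaced by ten minutes and one the next morning.
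5. I will work upwards through the concentrations without reward, drawing ingredient order by lot at each. A mimic trial with a 0.5–1 second feed goes between tests, to limit both extinction and satiation. Only bees still responding to the mimic enter the analysis, and I will report the rest.
6. I will run three more recipes, each led by a different ingredient, and a balanced one, to see whether any advantage tracks abundance.
7. After Cochran's Q, I will use McNemar tests against the mimic. Four ingredients at three levels make twelve comparisons, so my cutoff is about 0.0042. Response proportions go alongside, as a nonsignificant result cannot establish "equally".

My write-up must restrict the ranking to the recipes tested. If my supervisor also wants concentration effects free of the extra rewarded trials, each dilution will need its own cohort.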